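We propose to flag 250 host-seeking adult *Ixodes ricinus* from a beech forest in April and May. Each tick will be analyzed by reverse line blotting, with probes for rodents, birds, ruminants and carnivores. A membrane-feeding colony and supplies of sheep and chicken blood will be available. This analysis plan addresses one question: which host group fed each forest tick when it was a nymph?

A band alone cannot answer this, since some membrane-fed laboratory adults of *I. ricinus* show their larval host on these blots. Agreement between labs is incomplete, so we will run our own check. Colony ticks will receive chicken blood as larvae and sheep blood as nymphs, while controls receive sheep blood twice. We will blot the adults, including newly molted ones. If many show sheep and none chicken, we will accept nymphal assignment for the hosts and ages tested. Otherwise, each forest host will be reported as "larval or nymphal meal, stage unresolved."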